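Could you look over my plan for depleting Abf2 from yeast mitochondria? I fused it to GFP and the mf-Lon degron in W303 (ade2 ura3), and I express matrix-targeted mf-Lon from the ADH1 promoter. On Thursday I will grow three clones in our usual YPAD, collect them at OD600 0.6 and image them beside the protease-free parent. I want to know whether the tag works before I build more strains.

Thursday's images would probably make you reject the tag even if it works. In ade2 yeast, mitochondrial mf-Lon gives detectable degradation only once adenine runs low and growth slows, even with the ADH1 promoter. Both YPAD and the early harvest work against you.

Change the culture first. Use 0.67% yeast nitrogen base without amino acids, 2% glucose and just 19 mg/L adenine. Add 380 mg/L leucine, 76 mg/L each of uracil and the other standard amino acids, and 7.6 mg/L para-aminobenzoic acid.

Put each fresh colony into 5 mL in a 50 mL tube, and shake at 30°C and 180 rpm for 16–18 hours. Do not dilute back. Let the cells turn red, since that signals adenine depletion.

Image GFP before harvesting, alongside protease-free and degron-free cultures of the same age, because mitochondrial GFP without a degron brightens under these conditions. Expect vacuolar pigment in the mCherry channel.

The adenine requirement is known mainly from reporter imaging, so check it for Abf2 by keeping a parallel tube at 50 mg/L.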